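A nuclear marker on a western blot is there to tell you whether nuclei have contaminated your mitochondria. Choose c-Jun, though, and you may condemn a clean preparation, because in some human cells that protein lives in mitochondria as well.

Sequence typing is supposed to tell you whether bacteria recovered from a mouse are the ones you gave it. But it examines just seven conserved genes, and the animal's own staphylococci may match at all seven. Failed colonisation then looks successful. In each case, you have assigned a signal to one owner without establishing who else has it.

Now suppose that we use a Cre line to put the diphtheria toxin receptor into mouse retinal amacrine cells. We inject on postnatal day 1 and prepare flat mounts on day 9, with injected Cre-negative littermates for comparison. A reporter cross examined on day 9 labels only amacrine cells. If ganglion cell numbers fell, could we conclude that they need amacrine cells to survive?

We too would be assuming a single owner, on the strength of a look taken eight days after injection. The driver is our c-Jun, and ganglion cells could be its overlooked second home. If they carry the receptor, we would be calling direct killing a dependence between neurons.

I can't tell you that this happens in our retina, but there is a precedent in the brain. The thalamic driver Slc6a4-Cre (208Ito) weakly marks cortical layer 6 at birth, and for unknown reasons no longer does at one week. Give toxin at birth and you lose about half of that layer's Tbr1-positive neurons, probably directly.

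So permanent recombination doesn't make a blank final image an alibi. Where the microbiologist needs finer typing, you need an earlier look. Map the reporter on day 1, taking faint ganglion cell label seriously. Then stain for death daily until day 9, because a wave peaking five or six days after injection could be over before you count.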